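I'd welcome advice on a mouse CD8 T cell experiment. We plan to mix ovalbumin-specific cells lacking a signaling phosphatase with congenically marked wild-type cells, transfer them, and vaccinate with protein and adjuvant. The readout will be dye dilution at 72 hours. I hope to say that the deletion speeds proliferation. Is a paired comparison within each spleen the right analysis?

Pairing shows which population leads, but the lead could come from the wild-type cells slowing. That is known in mouse B cells, where neighbors of HVEM-deficient cells can lose enough division to explain most of the gap, and can also carry an affinity-improving mutation more often. For your T cells, it is a reason to check the baseline.

Split the recipients evenly between knockout:reference and wild-type-littermate:reference mixes. Keep the reference preparation, congenic markers, ratio, dose and vaccination identical. Score the highly divided fraction within each of the four populations, and plot them all.

Knockout minus littermate estimates the mutant's change under competition. Reference beside knockout minus reference beside littermate estimates the neighbors' change. Subtracting the second from the first gives the corrected gap. Calculate confidence intervals for all three, using mice as replicates and blocking by experiment.

Report both changes, and reserve the claim that the gap is all faster knockout division for a reference interval that rules out a meaningful contribution.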